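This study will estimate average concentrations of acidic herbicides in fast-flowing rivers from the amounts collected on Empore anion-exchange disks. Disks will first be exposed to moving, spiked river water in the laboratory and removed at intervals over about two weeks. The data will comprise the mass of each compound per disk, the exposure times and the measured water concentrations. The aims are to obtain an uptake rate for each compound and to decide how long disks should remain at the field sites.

**Configuration.** All quantitative work will use disks covered with 0.2 µm polyethersulfone membranes. Although bare disks accumulate herbicides faster, they can begin to fail physically after about seven days in rapid flow. The second half of the calibration would then yield disks that are difficult to handle or process, a loss that extract cleanup cannot repair. Bare disks will serve only for presence-or-absence screens lasting one to four days. Their lifetime is known only for narrow conditions, so any longer use will first be tested on spares.

**Preparation.** Membranes will be soaked in methanol overnight and rinsed. Disks will be conditioned successively with acetone, methanol, water, 1 M sodium hydroxide and water, and kept wet.

**Recovery.** Spiked disks will be dried and eluted with 10 mL of 9:1 ethyl acetate/acetic acid. All acetic acid will be evaporated before methylation. Compounds with pKa near 2 will receive particular attention because their recovery can be low.

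**Calibration.** Spiked water will be replaced before about 10% of its volume has been cleared, and both outgoing and fresh water will be analysed. Masses will be fitted to M(t) = M∞(1 − exp(−kt)), giving a half-time of ln(2)/k for each compound. A linear regression of mass on time up to that half-time will supply a slope, which will be divided by the mean water concentration to give the sampling rate Rs.

**Deployment length.** An intact disk does not guarantee linear uptake, since half-times under a membrane can be as little as six days. The shortest half-time will set the field period, with extensions allowed only where additional time points leave the slope essentially unchanged. Longer exposures would underestimate steady concentrations. Curvature alone will not be attributed to nitrate competition, which is untested on these disks.

**Reporting.** Time-weighted concentrations will be calculated as M/(Rs × t) and presented with replicate agreement and each disk's condition at retrieval.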